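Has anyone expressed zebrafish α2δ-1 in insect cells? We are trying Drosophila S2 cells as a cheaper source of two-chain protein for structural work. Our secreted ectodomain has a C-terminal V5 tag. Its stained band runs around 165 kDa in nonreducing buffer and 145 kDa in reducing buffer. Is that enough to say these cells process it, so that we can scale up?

A quick yes could leave you with litres of single-chain protein labelled as mature. Truncated human α2δ-1 from HEK293 cells can show a drop this large while mostly uncleaved, so neither its direction nor its size proves processing. The expectation of little cleavage rests on soluble human and porcine constructs, though. Your species and host need their own test.

Calculate the mass of your tagged δ segment, remembering that glycans add to it. Then probe reduced and unreduced lanes for V5 on a gel that retains that fragment. V5 remaining in the reduced 145 kDa band reveals uncleaved protein. V5 moving to a small band supports cleavage.

Confirm by measuring intact mass with and without reduction. Try 10 mM DTT overnight at 4 °C, followed by desalting and linear-mode MALDI-TOF with sinapinic acid. Look for a δ-sized difference between the two measurements, since uncleaved protein barely changes. Resolve any disagreement with the blot by reducing under denaturing conditions. You won't get an exact cleaved fraction, but scale up once both tests indicate that the main species loses δ.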